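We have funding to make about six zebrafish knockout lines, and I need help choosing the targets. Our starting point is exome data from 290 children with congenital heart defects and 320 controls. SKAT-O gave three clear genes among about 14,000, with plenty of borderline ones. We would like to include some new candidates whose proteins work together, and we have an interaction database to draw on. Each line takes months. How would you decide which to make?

Your targets can come from a HotNet2 subnetwork, but their quality depends on an earlier choice, namely which genes you score as hot. The program mainly keeps connected genes from those you supply, and its false positives are usually highly ranked null genes from that same list.

If you supply 50 or 100 to be safe, more than half of the resulting candidates may be irrelevant, which means months spent on the wrong fish. If you supply only those at a false discovery rate below 0.05, you will learn little beyond your three hits, assuming it runs at all. An inflection in the local false discovery rate is too erratic to offer a compromise. Proceed as follows.

1. Rank all m p-values, lowest first, and obtain q(i) = min[m × p(j)/j] over ranks j ≥ i.
2. Shortlist the genes that are in your interaction network and have q < 0.5.
3. Most likely you will have fewer than 20. In that event, shortlist the network's 20 highest-ranked genes, however unimpressive the last ones look.
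4. Enter −log p as the heat for these genes and zero for the rest, then run HotNet2.
5. Record membership under each of the four edge thresholds, δ, instead of choosing the most attractive picture.
6. Before ordering reagents, shuffle the case-control labels many times and redo the entire analysis, including shortlisting. Support for this recipe is limited to simulations, so see whether your cluster stands out from chance.
7. Favor genes that persist across thresholds and whose own variant calls and carrier counts hold up. Confirm that each has a suitable zebrafish ortholog.

Keep your three clear genes in contention even if they join no cluster, since HotNet2 overlooks isolated signals. Allow for some false leads even within a significant subnetwork. If nothing convincingly connects, the network has little to add, and you should allocate the lines on each gene's individual evidence.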